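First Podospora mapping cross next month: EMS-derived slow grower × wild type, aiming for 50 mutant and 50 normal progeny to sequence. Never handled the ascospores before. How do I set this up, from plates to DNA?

Assuming Podospora anserina, I'd collect homokaryotic spores and sequence two pooled DNA samples. Ordinary asci hold four binucleate spores, which can mask a recessive mutation, so you want the small uninucleate spores from the occasional five-spored asci.

Grow opposite mating types on M2 at 27 °C in the light for about a week. Use wild type as the female, since slow mutants are often poor females, and fertilise it with microconidia washed off the mutant. Perithecia start firing about four days later. Catch spores for a few hours on an inverted plate of 3 to 4% agar, then pick them with a fine needle under a dissecting microscope. Practise on a wild-type cross now.

Put spores singly on germination medium containing ammonium acetate, as they germinate poorly on M2. Pick about 150 to 200, one per ascus, and wait for late germinators, which may be your mutants. Score growth on M2 beside both parents. A single mutation should give 1:1, but mutants can fall short if it or linked EMS damage kills spores, so keep spare spores and use the fraction in this first batch to decide how many more to pick. Stock everything promptly, because senescence can mimic slow growth.

Grow each isolate separately on cellophane over M2, pool equal weights of mycelium by phenotype, and extract with CTAB or a plant kit. Sequence each pool to about 50 to 100-fold, plus both parents. Look for EMS variants near 100% in the mutant pool and absent from the normal one.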